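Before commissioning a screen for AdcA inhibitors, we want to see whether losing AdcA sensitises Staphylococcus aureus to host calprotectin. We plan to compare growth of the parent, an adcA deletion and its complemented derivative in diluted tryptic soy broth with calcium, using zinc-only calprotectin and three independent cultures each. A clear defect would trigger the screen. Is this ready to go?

Most people would ask about secondary mutations, but your complemented strain covers that. My concern is that you are validating a target against a defence with one of its activities removed. Taking away an activity changes the cells' surroundings, and can make a dispensable pathway look necessary.

Here the missing activity is binding of manganese and iron. Left in solution, these probably hamper the other zinc supply, the broad-spectrum metallophore staphylopine, and push cells onto AdcA. The deletion can then grow poorly even where native calprotectin would reveal no defect. Complementation would rescue it, and you could fund a screen on an overstated target.

Base the decision on wild-type protein, because the zinc-only form changes which importer cells need. Span doses from harmless to strongly inhibitory for the parent, and divide each strain's blank-corrected density by its own no-protein value before comparing strains. The discrepancy's size in your strain is unknown, so keep any variant results separate, and count only a defect with wild-type protein toward launching the screen.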